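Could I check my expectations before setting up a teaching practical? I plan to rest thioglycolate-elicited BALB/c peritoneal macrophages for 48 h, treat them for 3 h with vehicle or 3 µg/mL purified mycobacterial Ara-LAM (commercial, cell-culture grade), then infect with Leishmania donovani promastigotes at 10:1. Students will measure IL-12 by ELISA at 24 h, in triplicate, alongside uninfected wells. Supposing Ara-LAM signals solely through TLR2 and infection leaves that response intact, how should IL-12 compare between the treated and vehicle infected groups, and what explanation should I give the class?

L. donovani promastigotes enter macrophages fairly quietly and induce little IL-12, so the vehicle infected wells should sit near the uninfected baseline. Ara-LAM gets a three-hour head start, engaging TLR2 and signalling through MyD88 to NF-κB and the MAP kinases, which switch on transcription of the IL-12 p40 subunit. If infection leaves that response intact, as you suppose, the cytokine will accumulate in the medium over the following day.

Could endotoxin in the Ara-LAM produce the same rise through TLR4? These cells start responding appreciably at very roughly 0.1 ng/mL LPS, or about 1 EU/mL. At 3 µg/mL, your preparation would need to carry around 300 EU/mg to supply that. Purified cell-culture grade material should be far cleaner, and even 10 EU/mg would deliver only about 3 pg/mL. Mycobacteria also make no LPS of their own to co-purify, so I am comfortable crediting the response to Ara-LAM.

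As for what students will see, a p40 or total IL-12 ELISA will give the clearest signal, because macrophages release much less p70 without IFN-γ priming. The uninfected wells make a useful teaching point, since Ara-LAM should raise IL-12 there too, showing that the stimulus works without the parasite. The size of the rise will vary with the cell preparation, so I wouldn't promise a particular fold change.

You should expect clearly higher IL-12 in the Ara-LAM-treated infected wells than in the vehicle infected wells. Tell the class that the parasite alone provokes little IL-12, whereas recognition of Ara-LAM by TLR2 activates the macrophage to make it. In an animal, that IL-12 would promote the Th1 and IFN-γ response that helps macrophages kill Leishmania.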